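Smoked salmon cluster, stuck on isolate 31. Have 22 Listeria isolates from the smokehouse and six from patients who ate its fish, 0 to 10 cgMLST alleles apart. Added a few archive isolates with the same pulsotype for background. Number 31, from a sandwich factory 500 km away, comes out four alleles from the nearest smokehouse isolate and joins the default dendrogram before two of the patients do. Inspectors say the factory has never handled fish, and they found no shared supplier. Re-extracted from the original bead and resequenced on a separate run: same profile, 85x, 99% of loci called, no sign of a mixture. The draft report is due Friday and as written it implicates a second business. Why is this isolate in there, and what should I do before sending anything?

Isolate 31 is most likely a close relative from outside the outbreak, pulled in by the clustering method. Listeria changes slowly, and nearly identical strains turn up in unconnected factories. Choosing background by pulsotype also favoured finding one. Default dendrograms usually use UPGMA or single linkage, which join by raw distance, so a close outsider can join before a divergent true member. Four alleles alone cannot implicate that business.

Less likely are an indirect link, such as used equipment or an ingredient further upstream, and an archive mix-up. Your repeat excludes a sequencing error, but not the wrong organism going onto the bead.

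Before Friday, I would do the following:

1. Redraft now, leaving the factory unnamed: "One archived isolate from another premises differs by four alleles from the nearest smokehouse isolate. No epidemiological link has been identified, and this similarity alone does not establish involvement."

2. Rebuild the tree with neighbour joining, which allows unequal rates of change. Use assembly-based or combined allele calls, ignore missing loci pairwise, and root on the same sequence type with a different pulsotype. See whether the smokehouse and patient isolates form a clade without 31. Core genes may hold too few differences to settle this.

3. Either way, confirm with whole-genome MLST or a bootstrapped maximum likelihood SNP tree. For SNPs, use a closely related reference, such as a good smokehouse assembly, masking prophages and recombination. Look for variants separating 31 from all 28 outbreak isolates. If 31 falls outside a supported smokehouse and patient clade, report it as background. If it falls inside, report it as unresolved and ask inspectors about equipment, contractors and historical suppliers.

4. Search for neighbours in NCBI Pathogen Detection and ask your reference laboratory to check its database. Equally close isolates from unrelated foods, places and years support a widespread strain, while an otherwise isolated cluster makes a hidden link or mix-up more plausible.

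5. Check the bead's history. See whether smokehouse material was handled when 31 was isolated or banked, and sequence an independently stored culture or another factory isolate if one exists. An independent match would largely exclude mislabelling.

6. Compare its date and the factory's distribution with the patients' food histories, including hospital sandwiches. Look particularly at the two more distant patients.

If these aren't finished, send the cautious wording and mark the checks as pending. The smokehouse conclusion rests on exposure histories together with the genomes, and if the strain proves widespread, say that those histories carry more of the weight.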